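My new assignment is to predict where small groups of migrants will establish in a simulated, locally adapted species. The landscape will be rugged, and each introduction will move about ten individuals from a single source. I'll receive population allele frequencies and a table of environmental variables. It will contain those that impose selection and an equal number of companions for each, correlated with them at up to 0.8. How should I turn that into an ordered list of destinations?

My instinct is to put the whole table into one model and compute geometric genomic offset. On complex simulated terrain, though, estimating the effects of drivers alongside their correlated proxies makes the offset a poorer predictor of establishment. On patchy maps it can even lose to Euclidean environmental distance. Since my table contains the drivers, the important choice is to give every variable its own fit.

I'll retain all SNPs above 1% minor allele frequency, as picking outliers brings no dependable gain. After choosing K from a genetic principal component analysis, I'll run a latent factor mixed model with K factors for each scaled variable. The coefficient vectors become the columns of one matrix, B. A destination's offset is then dᵀBᵀBd/L, where L counts SNPs and d holds its scaled environmental differences from the source.

I should expect weaker predictions if the source has a middling environment. I also can't claim this advantage for real populations or tables lacking the drivers. For this job, I'll fit separately and list destinations from lowest offset upward.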